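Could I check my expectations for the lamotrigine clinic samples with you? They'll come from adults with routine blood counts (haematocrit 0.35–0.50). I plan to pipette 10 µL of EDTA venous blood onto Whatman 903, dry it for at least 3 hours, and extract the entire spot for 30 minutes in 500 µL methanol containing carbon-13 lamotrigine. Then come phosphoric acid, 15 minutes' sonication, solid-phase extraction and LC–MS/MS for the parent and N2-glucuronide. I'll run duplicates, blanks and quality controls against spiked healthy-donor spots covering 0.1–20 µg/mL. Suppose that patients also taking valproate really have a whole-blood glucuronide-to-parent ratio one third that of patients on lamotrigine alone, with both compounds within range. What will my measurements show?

Let's follow the 10 µL through. Haematocrit changes how far blood spreads, which matters when we punch a fixed disc. Here we extract the entire spot, so we take the same volume whatever its diameter. Haematocrit could still affect recovery, which an internal standard added in the solvent won't fully correct. But across 0.35–0.50, with fiftyfold excess solvent and sonication, we'd expect roughly 10–15% at most, partly shared by both analytes. To erase our effect, it would have to skew the ratio threefold between groups.

Next, the glucuronide is much more polar than the parent, so it may extract and ionise differently, and labelled lamotrigine won't track it perfectly. However, we calibrate each compound from spiked spots taken through the same procedure. Consistently lower recovery is absorbed by that calibration, and any remaining proportional bias cancels when we compare groups. The quality controls should reveal erratic recovery.

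So we should measure a glucuronide-to-parent ratio in the valproate group of about one third that in patients on lamotrigine alone, with ordinary scatter between patients. That fits valproate's inhibition of lamotrigine glucuronidation, and we can run the method as planned, reporting the results as whole-blood values.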